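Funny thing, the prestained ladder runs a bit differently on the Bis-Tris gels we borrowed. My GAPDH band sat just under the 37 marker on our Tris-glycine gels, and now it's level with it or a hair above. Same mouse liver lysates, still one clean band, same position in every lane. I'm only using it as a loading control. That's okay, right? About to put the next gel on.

Yes, that's fine, so go ahead with the next gel. The dyes on prestained markers make their apparent sizes shift with gel chemistry and running buffer, and GAPDH, at about 36 kDa, can easily land on either side of the 37 marker. One clean band at the same position in every lane is just what you want.

Use MES or MOPS running buffer with the Bis-Tris gels. When you label the blot, take the marker sizes from the manufacturer's chart for that buffer, if they list separate values.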